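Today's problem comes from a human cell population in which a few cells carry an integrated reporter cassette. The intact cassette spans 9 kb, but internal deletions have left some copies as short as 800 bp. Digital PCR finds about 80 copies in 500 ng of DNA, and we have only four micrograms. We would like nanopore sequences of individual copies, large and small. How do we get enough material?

Many of you will guess per-cycle gains of 1.9 for short copies and 1.5 for long ones, raise the ratio to the fortieth power, and announce a 10,000-fold takeover. Then you will spend precious DNA on size fractionation. But you have compounded a guess, and for PCR broken into short, purified rounds, it is far too gloomy.

Start six reactions of 500 ng. Give each six LongAmp cycles with outer primers, then two cycles with nested primers carrying unique molecular identifiers, or UMIs, and universal tails. Bead-clean after each stage.

Now write this down. Amplify all the tagged product with universal primers for ten cycles, extending for ten minutes at 65°C. Clean with 1.0× beads, elute in 30 µl, and move 10 µl into fresh mix. Complete four rounds altogether.

You should get enough for ligation, with bands right up to full length. Fresh reagents and removal of primer artifacts probably explain this, though the mechanism is unproven. After sequencing, compare deduplicated lengths with a few limiting-dilution products, and fractionate only if the long ones are missing.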